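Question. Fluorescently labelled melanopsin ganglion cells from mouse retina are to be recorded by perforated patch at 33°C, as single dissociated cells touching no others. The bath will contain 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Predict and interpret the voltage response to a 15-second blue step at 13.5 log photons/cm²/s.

Model answer. The design appears to rely on inhibitors for silence, and suppressed activity can persist, as when the fly repressor Gal80 leaves its target Gal4 partly working. In flat mounts, this cocktail can leave OFF-driven hyperpolarization and offset bursts, probably through GluK1 receptors. Laboratories differ and population spikes may miss it, so intact tissue is checked by recording voltage before and after 1 μM ACET, a GluK1 antagonist.

That leakage, however, requires a circuit from cones through bipolar cells, and these isolated cells have none. ACET is unnecessary. Record as planned, expect a depolarization that builds slowly and decays over many seconds, and attribute it to the cell's own melanopsin.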